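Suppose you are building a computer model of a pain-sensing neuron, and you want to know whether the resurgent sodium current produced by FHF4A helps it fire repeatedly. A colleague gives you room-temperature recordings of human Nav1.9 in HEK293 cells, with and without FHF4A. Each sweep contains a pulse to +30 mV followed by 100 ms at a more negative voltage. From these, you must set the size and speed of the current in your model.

Fit the early hump, which peaks about 2 ms after repolarization. Measure it once the tail seen in control cells has largely faded, and divide by peak transient current. The current that builds over tens of milliseconds and stays is present without FHF4A. It is probably window current, so represent it separately, both with and without the FHF. If you fit the sweep's maximum, your model may credit FHF4A with sustained drive that Nav1.9 supplies alone. If you subtract the final current, you shrink the hump by something that had barely developed when it peaked.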